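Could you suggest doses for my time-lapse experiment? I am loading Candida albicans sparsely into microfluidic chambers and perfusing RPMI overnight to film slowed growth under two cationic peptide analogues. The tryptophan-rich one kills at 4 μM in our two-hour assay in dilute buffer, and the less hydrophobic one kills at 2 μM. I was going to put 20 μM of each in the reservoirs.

Your numbers come from many cells briefly exposed with little salt. RPMI weakens analogues unequally, while sparse cells and long exposure can cancel a modest loss. Thus 20 μM could arrest growth with the tryptophan-rich peptide yet do little with the other. Titrate each separately in the device, using twofold steps from about 0.4 to 100 μM. Start at one quarter to one half of the concentration inhibiting growth by 90%, even if that is below 4 μM. This guidance is extrapolated from plates, so confirm continued growth and intact membranes.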